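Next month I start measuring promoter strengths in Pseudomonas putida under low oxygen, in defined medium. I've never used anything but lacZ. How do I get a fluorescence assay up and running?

I'd use sfGFP and let it mature in air after sampling. GFP needs oxygen to become fluorescent, but it is much brighter than the oxygen-independent alternatives, and endpoint sampling will feel familiar from lacZ.

1. Clone each promoter ahead of the same ribosome binding site and reporter, and integrate with mini-Tn7 to avoid copy number changes. Include promoterless and constitutive controls.
2. Grow three biological replicates at 30 °C with fixed fill volume, shaking and gas supply. KT2440 won't grow without oxygen, so establish a workable level first. Supply enough iron to suppress fluorescent pyoverdine.
3. Wash samples into PBS with a translation inhibitor, such as tetracycline at about 50 µg/mL if your strain is sensitive. P. putida tolerates chloramphenicol well.
4. Shake in air until fluorescence plateaus, typically about an hour. Establish that time in a pilot.
5. Read 200 µL in black, clear-bottom plates at about 485 nm excitation and 515 nm emission, plus OD600. Fix the gain using your brightest strain.
6. Subtract blanks, divide fluorescence by OD, subtract the promoterless value, and report relative to the constitutive control.

For live readings at very low oxygen, use a flavin-based reporter, trying iLOV first. When strongly expressed in E. coli in minimal medium, PpFbFP and EcFbFP can give falling fluorescence/OD from a steady promoter, partly through degradation and possibly flavin shortage. P. putida may differ, so check that your reporter tracks sfGFP from the same promoter during aerobic exponential growth in your medium, and confirm low-oxygen trends by qPCR. Weak promoters may disappear into background with any flavin reporter. For those, lacZ remains more sensitive, and it also makes a good cross-check on your first few constructs.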